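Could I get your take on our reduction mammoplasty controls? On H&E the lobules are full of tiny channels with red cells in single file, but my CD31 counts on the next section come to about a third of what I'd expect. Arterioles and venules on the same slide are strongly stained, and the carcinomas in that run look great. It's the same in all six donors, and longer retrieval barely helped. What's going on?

Most likely those channels are real capillaries, and their CD31 is below your assay's detection threshold. Normal lobular capillaries can express CD36 with little detectable CD31 or von Willebrand factor, while arterioles, venules and carcinoma vessels are CD31-positive and largely lack CD36. The strong larger vessels argue against a failed run, and the small gain from longer retrieval suggests masking isn't the main limit.

This pattern may not hold in every lab, so check by costaining CD36 and CD31 in two donors and looking for CD36 around those red cells. Add ERG on an adjacent section, alongside CD34 if you have it. ERG-positive nuclei along the channels confirm endothelium, though some profiles will have no nucleus in the plane. CD34 usually shows these capillaries well, but it also stains intralobular fibroblasts, so accept only rings or tubes with a lumen. In the same run, try CD31 at two and four times your current concentration, or overnight at 4°C, with an amplified polymer system. Use pH 9 retrieval if you have only been extending citrate.

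The next possibility is specimen handling, since reductions often sit unfixed or stay in formalin longer than cancers, and the weakest signal goes first. Compare the fixation records and look at normal lobules on your carcinoma slides. If their capillaries are faint too, it is a vessel-type effect. If they stain well, suspect handling or stored control slides, and recut from your best-fixed blocks.

Less likely, the H&E is inflating your expectation, because one winding capillary can appear several times and red cells displaced by surgery can line up in stromal clefts. Collagen IV will show a basement membrane around true vessels and none around clefts.

If CD36 reveals the missing capillaries, stain both controls and carcinomas for CD36 and CD31. Count each vessel carrying either marker once, excluding adipocytes and merging pericytes with their vessel, since both also express CD36. If neither CD36 nor stronger CD31 closes the gap, use an ERG and CD34 double stain on both groups. Hold off using the current counts, because undercounting the controls threefold would greatly exaggerate any increase in the tumors.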